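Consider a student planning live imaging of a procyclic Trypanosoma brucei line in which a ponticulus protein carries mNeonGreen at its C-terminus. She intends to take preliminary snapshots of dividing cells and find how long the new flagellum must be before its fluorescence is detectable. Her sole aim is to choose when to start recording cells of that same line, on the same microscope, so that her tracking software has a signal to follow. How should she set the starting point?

The controls an experiment needs depend on the claim it will support. When the claim concerns the arrival of a native protein, one fusion can mislead. In procyclic T. brucei, two ponticulus proteins favour the old flagellum when tagged at the N-terminus, and tagging at the C-terminus disrupts this bias. Work on native timing therefore compares both ends using one fast-maturing fluorophore and takes disagreements to untagged cells.

This student, however, needs to know when her own fusion becomes visible in the line she will film. Any influence of the construct on arrival, and any lag before the fluorophore lights up, will be present in the recordings just as in the snapshots. The C-terminal pattern is exactly the readout she requires. An N-terminal line would describe cells that she does not intend to record.

She should proceed as follows.

1. Grow and mount the cells as for the recordings, and use the same objective, illumination and exposure.

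2. Photograph dividing cells in transmitted light and fluorescence, covering the full range of new flagellum lengths. The new flagellum is the posterior one.

3. Measure its length in the transmitted-light image, so that flagella without detectable fluorescence are included.

4. Subtract local background from the fluorescence along it, and divide the remainder by its length.

5. Plot this value against length, and mark which flagella the software can follow.

6. Find the shortest length above which detection is reliable, and confirm it in an independent culture. If even the shortest flagella are detected, recording can begin as soon as one emerges.

In her notebook, the result should be described as the detection threshold for this fusion under these imaging conditions. She should use the existing line alone and start recording when the new flagellum reaches that length.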